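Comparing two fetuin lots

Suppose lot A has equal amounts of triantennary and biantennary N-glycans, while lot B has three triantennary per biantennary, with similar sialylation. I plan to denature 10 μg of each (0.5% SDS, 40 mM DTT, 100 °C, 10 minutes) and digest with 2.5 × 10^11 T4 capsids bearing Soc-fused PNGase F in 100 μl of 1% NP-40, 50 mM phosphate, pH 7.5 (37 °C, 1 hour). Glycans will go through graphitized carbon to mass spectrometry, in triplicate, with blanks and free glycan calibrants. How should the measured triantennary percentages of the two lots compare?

The PNGase F is anchored to a capsid roughly 100 nm across, which raises the question of whether it reaches bulky triantennary glycans less readily than biantennary ones. To distort the profile, it would need both a real preference and a digest that stopped well short of completion. Neither is likely here. Boiling in SDS and DTT turns fetuin into a flexible chain that can diffuse to the outward-facing enzyme, and the NP-40 protects the enzyme from the SDS. Cleavage occurs at the asparagine-linked core, which both glycan types share. There is also plenty of enzyme: even 100 fusions per capsid would give roughly 40 pmol, against roughly 600 pmol of N-glycans, so each would need only about 15 turnovers in an hour.

Lot B should therefore read clearly higher, at about 75% triantennary against about 50% for lot A. Sum the sialylation states within each class and use the calibrants to correct for recovery and ionization. The triplicates should readily resolve a gap of about 25 percentage points.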